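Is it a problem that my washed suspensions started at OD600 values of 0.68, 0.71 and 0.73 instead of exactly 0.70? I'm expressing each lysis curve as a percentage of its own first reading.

No, that's fine. Your suspensions are all within about 4% of the target, and expressing each curve as a percentage of its own first reading takes care of differences that small. Over such a narrow range, cell density is very unlikely to change the lysis kinetics noticeably, so I wouldn't readjust or repeat anything.

Do subtract the buffer blank from every reading before calculating the percentages, because otherwise the background makes lysis look less complete than it is. Also keep the interval between resuspension and the first reading short and consistent. Cells can start lysing while you adjust them, so chasing exactly 0.70 can cost you more accuracy than it gains.

Since each curve depends on that first value, glance at it against the next few points. If a bubble or poor mixing has made it obviously wrong, normalise to the first reliable time point, using the same one for all the samples.

For future runs, anything from about 0.65 to 0.75 is a sensible working range. Keep the raw values, and say in your methods that suspensions were adjusted to an OD600 of approximately 0.7 and results expressed as a percentage of the initial reading.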